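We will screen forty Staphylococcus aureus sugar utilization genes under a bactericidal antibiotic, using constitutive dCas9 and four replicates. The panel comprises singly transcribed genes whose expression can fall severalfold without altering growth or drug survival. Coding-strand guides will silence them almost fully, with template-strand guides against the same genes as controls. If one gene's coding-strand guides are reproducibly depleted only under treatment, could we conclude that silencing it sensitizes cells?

The controls are attenuated versions of the test reagents, so I considered whether their remaining activity could shift the comparison. That requires a target that responds to a small change. In genome-wide libraries, ribosomal genes provide one: slight repression by template-strand guides improves survival, raising the reference and making neutral knockdowns appear harmful.

This panel has no such target. Every gene tolerates a moderate fall in expression, with or without the drug, so mild repression should leave the controls effectively neutral.

The proposed result would therefore support the conclusion that strong repression of that gene lowers fitness under this antibiotic. Keep the controls as written, compare each gene's log2(stressed/untreated) values with theirs by a Mann-Whitney test, and correct for the forty comparisons.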